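How can a preparation test pure and still be a mixture? I have been reading about CD66b, a surface protein used to collect granulocytes from blood. In sepsis, monocytic cells can carry a little too. Magnetic beads catch both, both score positive in the purity test, and monocyte activities get attributed to granulocytes. What I take from this is that "specific" covers only the cells and conditions somebody has checked.

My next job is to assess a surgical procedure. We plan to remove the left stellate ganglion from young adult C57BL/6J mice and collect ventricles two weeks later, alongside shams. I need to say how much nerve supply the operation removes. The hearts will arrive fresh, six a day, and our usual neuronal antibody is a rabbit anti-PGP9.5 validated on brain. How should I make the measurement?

I too would be carrying a marker away from where it was tested, and any other cell bearing it would join my total. PGP9.5 is my CD66b, nerves are my granulocytes, and the unintended contributors would be muscle cells, dim but massive. Their signal would survive surgery, making a good operation look like a failure.

The analogy can't give me the size. That is a fact about mouse myocardium, where cardiomyocytes account for roughly 70–85% of PGP9.5, though the evidence is thin. Halving the nerves would lower a homogenate band by about 15% at most, so blotting it can't measure innervation, even in shams.

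Blood cells can be sorted again, but a lysate can't. I'll cut matched sections and stain PGP9.5, cardiac troponin T and tyrosine hydroxylase together. I'll measure fibres outside myocytes as a fraction of myocardial area, average per heart, and divide by the sham mean.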